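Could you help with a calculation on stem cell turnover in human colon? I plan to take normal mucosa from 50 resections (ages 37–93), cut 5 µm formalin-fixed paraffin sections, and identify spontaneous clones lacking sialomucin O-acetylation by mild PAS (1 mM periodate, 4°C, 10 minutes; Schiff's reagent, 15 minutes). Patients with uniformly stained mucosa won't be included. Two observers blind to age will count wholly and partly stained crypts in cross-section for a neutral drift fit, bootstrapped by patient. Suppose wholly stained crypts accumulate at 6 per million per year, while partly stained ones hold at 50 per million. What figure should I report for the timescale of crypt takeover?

Mild periodate oxidises sialic acid side chains only when they lack O-acetyl groups. In a heterozygous person, a stem cell that loses its remaining active allele therefore founds a stained clone, which either disappears or takes over its crypt. Wholly stained crypts accumulate, while partly stained ones reach a steady level as new clones replace those that have resolved.

Your two measurements give a ratio of 50/6, or 8.3 years, in which the mutation rate cancels. However, the partly stained crypts include many clones destined to be lost, so you need the drift model to turn this into a takeover time. For N stem cells in a ring, each replaced at rate λ, the ratio equals N(N−1)/(2λ), and the mean takeover time of a successful clone is (N²−1)/(6λ). That time is therefore 8.3 × (N+1)/(3N) years, which gives 3.3 years for five stem cells and 3.1 for ten.

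Could the label itself distort this? It would have to change how stem cells compete, or make partial clones hard to see. The change affects the decoration of mucus secreted by goblet cells, with no obvious route to a substantial advantage in the niche, and people who lack O-acetylation throughout their colon have normal-looking mucosa. Stained goblet cells also stand out clearly against negative neighbours in cross-section. Even missing a tenth of the partial crypts would shorten the estimate by only about four months, so it is reasonable to treat the mark as neutral.

Report a mean takeover time of roughly 3 years for clones that reach fixation, stating the ring model and giving your patient-bootstrapped interval.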